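Does a challenge that works once keep working? A laboratory social stress test can set people brooding on their first visit yet fail weeks later, possibly because it is no longer new. Their hearts still speed up, so the procedure looks successful. A response can thus disappear with exposure while reassuring signs remain.

Exercise.

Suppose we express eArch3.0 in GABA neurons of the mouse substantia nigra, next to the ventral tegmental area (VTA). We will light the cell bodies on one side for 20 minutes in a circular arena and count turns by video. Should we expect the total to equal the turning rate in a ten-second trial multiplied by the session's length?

Solution. That multiplication extends a fresh response across a long exposure, during which responsiveness may decline. The short trial resembles the first visit, and the glowing fiber, like the quickened pulse, offers no proof that the intended effect continues. Suspect a lower total, which could be misread as showing that these neurons only initiate turning.

The cases share only a pattern, and testing each mouse once would not prevent fading within a session. In VTA GABA neurons, eArch3.0 inhibition can subside within a minute, for reasons unknown, while eNpHR3.0 can act for 30 minutes. Results vary by laboratory even there, so the nigra needs its own test. Pilot eNpHR3.0 at about 10 mW beside eArch3.0, record firing for all 20 minutes, and choose an opsin whose late suppression matches its early suppression.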